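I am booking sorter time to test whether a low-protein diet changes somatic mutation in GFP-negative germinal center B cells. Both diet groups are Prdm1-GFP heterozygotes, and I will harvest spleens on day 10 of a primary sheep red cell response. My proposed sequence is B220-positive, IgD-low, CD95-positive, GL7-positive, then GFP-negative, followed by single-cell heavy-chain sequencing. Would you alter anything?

Your gating suits the question. The thing I check with this strain and time point is whether someone needs the mutated reporter-expressing cells, because some of those are very bright for GFP and carry too little GL7 to enter a standard gate. Your comparison concerns only GFP-negative cells, so you would exclude that population anyway.

Include an immunized wild-type mouse and use its germinal center cells to place the GFP cutoff. Apply identical gates to both diets. Index-sort one cell per well into 10 μl of capture buffer, then carry out reverse transcription and PCR. Take some follicular B cells too, so that you know your background mismatch level.

When the sequences arrive, retain those that are in frame and free of premature stops, and score only bases of quality 30 or higher. Divide germline mismatches by bases assessed and multiply by 100. Summarize each mouse before comparing diets, since the animal is your replicate.

Go ahead and book the sort with the GL7-positive gate you proposed.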